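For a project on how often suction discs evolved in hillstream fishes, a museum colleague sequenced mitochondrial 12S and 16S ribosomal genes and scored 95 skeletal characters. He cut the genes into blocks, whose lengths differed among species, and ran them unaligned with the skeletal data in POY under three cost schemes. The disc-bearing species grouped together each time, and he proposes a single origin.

All three runs share a weakness. Skeletal similarities can steer the alignment itself, so molecular evidence for separate origins could have been aligned away, even with uniform costs.

The essential repair is to settle homology from RNA structure before searching. He should fit the genes to structural templates and load the dependable columns as prealigned, with equal costs and fifth-state gaps. Each doubtful region becomes a separate unaligned fragment, and a variable stem tip stays with its loop. Non-homologous helices stay apart, helix presence is scored once, and bases in novel, unmatched helices are left out.

He can then vary costs in the doubtful regions only. For each scheme, the skeletal weight is the molecular tree length under that scheme divided by its equal-cost length. He should choose the scheme minimizing (combined length − sum of separate partition lengths) / combined length.

This procedure has been tested only narrowly, and morphology can still affect the free fragments. Before claiming one origin, he should see whether the fixed sites alone, or all sequences alone, contradict it.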